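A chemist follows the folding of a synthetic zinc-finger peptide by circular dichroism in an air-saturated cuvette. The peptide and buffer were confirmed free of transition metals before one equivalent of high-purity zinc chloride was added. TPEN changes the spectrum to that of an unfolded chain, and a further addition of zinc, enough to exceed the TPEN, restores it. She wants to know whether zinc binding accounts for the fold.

Begin with what produces the signal. The spectrum is a weighted average of the folded and unfolded forms, so the folded fraction is f = (θ − θU)/(θF − θU), where θ is the observed ellipticity and θF and θU are the folded and unfolded values.

TPEN can lower f by withdrawing a stabilizing metal M:

M–peptide + TPEN ⇌ peptide + M–TPEN

In an oxygenated cell, M could be zinc or copper, since oxidation traps captured Cu(I) as Cu(II) and pulls the exchange forward. Zinc would block both reactions by occupying TPEN. Separating them would then require a permeant Cu(I)-selective chelator such as PSP-2, together with its copper-loaded control.

In this cuvette, however, the starting materials contained no transition metals and only zinc was supplied. The copper reaction has no reactant, regardless of oxygen, and M must be zinc.

The usual interpretation therefore follows. Calculate f after each addition, correcting for dilution and the chelator blank, and attribute its fall and recovery to the removal and rebinding of zinc.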